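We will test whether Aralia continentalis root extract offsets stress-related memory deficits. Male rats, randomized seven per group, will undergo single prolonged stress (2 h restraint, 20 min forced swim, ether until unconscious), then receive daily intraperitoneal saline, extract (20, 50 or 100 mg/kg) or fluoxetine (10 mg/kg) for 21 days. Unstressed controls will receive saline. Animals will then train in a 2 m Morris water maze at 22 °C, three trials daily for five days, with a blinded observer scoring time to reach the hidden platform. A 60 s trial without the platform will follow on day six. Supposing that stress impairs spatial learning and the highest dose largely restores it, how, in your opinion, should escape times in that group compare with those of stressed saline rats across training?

Escape time is essentially the distance swum divided by speed, plus any time spent floating, so it responds to movement and motivation as well as to memory. Stressed rats might float more, particularly after a forced swim, and an extract that only relieved this passivity could shorten their times. Conversely, sedation or abdominal discomfort at 100 mg/kg could slow the treated rats and hide a real benefit.

To change your comparison, these effects would have to be substantial. As a rough illustration, a 10% speed difference moves a 30 s escape by about 3 s, whereas learning the platform's position commonly saves tens of seconds. The stress is a single episode three weeks before training and should leave no physical incapacity, the saline rats share the injection routine, and water at 22 °C gives a strong incentive to escape. Nothing you describe suggests that the top dose would slow the animals enough to cancel restored learning.

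If the extract changed only swimming, you would expect a gap from the very first trial, before any rat knows where the platform is, with similar path lengths and no stronger preference for the target quadrant on day six. Better learning should instead produce a gap that develops with practice, along with a more focused search in the probe trial. Filming the trials would let you distinguish these patterns.

Under your supposition, I would expect the 100 mg/kg group to escape faster than the stressed saline rats. The groups should start out similar, then separate from roughly days two or three as the treated rats improve more quickly, approaching the unstressed controls by days four and five. The stressed saline rats should also improve, but more slowly, and should spend less of the probe trial near the former platform position.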